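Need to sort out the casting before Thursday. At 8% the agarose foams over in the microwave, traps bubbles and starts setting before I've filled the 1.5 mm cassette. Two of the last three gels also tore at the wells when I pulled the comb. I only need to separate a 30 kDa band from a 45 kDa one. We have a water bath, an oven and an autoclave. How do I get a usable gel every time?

I'd switch to a 12% polyacrylamide SDS gel, precast if possible. It separates 30 from 45 kDa easily in about an hour at 150 V. If you need agarose, use a sieving grade sold for proteins at about 5%, which is much easier to pour, and check the separation with prestained markers.

Sprinkle the powder into cold, stirred buffer without SDS, in a flask five times the liquid volume, and let it swell for 30 minutes. Weigh the flask, cover it loosely and autoclave at 121 °C for 10 to 15 minutes with slow exhaust. A boiling water bath also works, just more slowly. Replace the lost weight with hot water, then hold it at 80 °C for 15 minutes so bubbles rise. Gently stir in any SDS last, since it makes the foaming worse.

Meanwhile, warm the cassette, comb and a wide-bore syringe in the oven at 60 to 70 °C, checking that any plastic tolerates it. Fill in one steady go and insert the comb shallowly. Allow 30 minutes at room temperature and another 30 at 4 °C, then flood the comb with buffer and ease it straight out.

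If the wells still tear, cast them in a 1 to 1.5% standard agarose stacking layer. Make two gels on Wednesday and refrigerate them wrapped damp so you have a spare.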